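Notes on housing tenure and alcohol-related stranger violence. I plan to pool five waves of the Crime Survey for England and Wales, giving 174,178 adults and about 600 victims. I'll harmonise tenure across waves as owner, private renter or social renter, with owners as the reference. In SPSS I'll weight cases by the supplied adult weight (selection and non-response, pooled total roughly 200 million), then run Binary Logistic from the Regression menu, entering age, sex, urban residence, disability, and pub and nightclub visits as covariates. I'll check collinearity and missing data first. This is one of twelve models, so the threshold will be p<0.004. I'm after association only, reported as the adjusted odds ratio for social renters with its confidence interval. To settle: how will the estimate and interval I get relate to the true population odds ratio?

Follow one respondent through the analysis. She enters as one interview, with a tenure category and a victim status. People outside private households are already left behind, so your target is the household population. Her weight then corrects for selection and non-response, which helps the estimate. But ordinary Binary Logistic treats Weight Cases values as frequencies, so she becomes, on average, about 1,150 independent people. Your 600 victims turn into roughly 700,000.

Multiplying all weights by a constant leaves the odds ratio unchanged, but standard errors shrink by its square root, here about 34. As a rough illustration, an odds ratio of 2.0 with a proper 95% interval of 1.6 to 2.5 would print as 1.99 to 2.01. Your p<0.004 threshold offers almost no protection against that.

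The survey's strata and clusters also never reach the model, and the variance added by unequal weights is ignored. This is a much smaller error, but it means that rescaling the weights to average one is only a partial repair.

Your point estimate should be a reasonable estimate of the adjusted population association, with the sampling error of about 600 events. The interval, however, will be at least thirty or so times too narrow and will usually miss the true value, and even null associations will usually look significant. Use Complex Samples Logistic Regression, or svyglm in R, specifying the weight, strata and primary sampling units, coded appropriately across waves. Expect essentially the same odds ratio with a far wider interval, and report that one.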